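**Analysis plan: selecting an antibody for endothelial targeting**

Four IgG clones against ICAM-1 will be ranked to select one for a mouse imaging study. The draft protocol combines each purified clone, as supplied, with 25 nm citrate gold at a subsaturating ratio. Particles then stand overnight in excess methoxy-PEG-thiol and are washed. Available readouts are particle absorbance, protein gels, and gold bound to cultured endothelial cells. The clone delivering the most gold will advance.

The overnight thiol step follows an attachment that relies on adsorption alone. That sequence can leave no measurable antibody, even at subsaturating input, probably through displacement. The ranking could therefore reflect background sticking.

**Preparation.** Each clone will first receive a sulfur-terminated linker, 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 per IgG in HEPES-buffered saline, pH 8.6, overnight at 4 °C. Coating and backfilling will follow. We will provisionally expect five IgGs retained from ten offered.

**Loading.** Washed particles will be counted by absorbance and stripped with DTT and hot SDS. Fluorescent SDS-PAGE with unmodified and PEGylated standards will give protein mass. Loading will be (mass / molar mass) / moles of particles, with blank lanes reported as upper bounds.

**Verification.** Since evidence across laboratories is inconsistent, every clone will also be processed without linker to establish whether loss occurs here.

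**Decision.** Clones will be ranked by cell binding above PEG-only particles, at equal particle dose and comparable measured loading. A batch lacking detectable antibody will be remade before its clone is judged.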